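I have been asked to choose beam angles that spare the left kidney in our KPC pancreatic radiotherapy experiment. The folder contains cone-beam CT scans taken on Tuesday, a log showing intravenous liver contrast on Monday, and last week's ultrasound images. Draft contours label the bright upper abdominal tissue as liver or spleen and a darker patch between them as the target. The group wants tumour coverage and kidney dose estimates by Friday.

I should redraw the targets to include enhanced tumour before placing any beams. The log identifies the agent as Fenestra LC, which builds up in spontaneous KPC tumours by 24 hours even though they are fibrotic and badly perfused. Some regions become about as bright as liver, while others stay as dim as kidney. That dark patch may be only part of the tumour, and I could calculate excellent coverage while leaving the rest untreated.

First I will follow the liver and spleen through the slices using their anatomy. Any mottled mass left over becomes my candidate, bright and dim parts together. I will match it to the ultrasound, and only then optimise angles and calculate doses. I need that check because the uptake is thinly documented, and diseased pancreas might enhance too.

To verify delivery, I will request γH2A.X staining of tumour, kidney and duodenum collected one hour after 4 Gy. The tumour should stain and the spared kidney should not. Adjacent duodenum often receives dose, so I will warn the group about that.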